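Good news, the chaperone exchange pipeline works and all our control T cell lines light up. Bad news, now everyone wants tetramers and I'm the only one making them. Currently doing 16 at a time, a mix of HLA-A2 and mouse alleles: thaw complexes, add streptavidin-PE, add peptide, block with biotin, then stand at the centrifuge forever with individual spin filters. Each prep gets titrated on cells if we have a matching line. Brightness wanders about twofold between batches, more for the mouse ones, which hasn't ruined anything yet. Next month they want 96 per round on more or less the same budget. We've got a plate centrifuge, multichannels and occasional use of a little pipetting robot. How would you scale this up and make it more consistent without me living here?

Make one bulk tetramer mix per allele and replace the spin filters with 96-well 100 kDa ultrafiltration plates. Add streptavidin-PE in portions, then dispense into peptide plates prepared ahead by the robot and frozen.

Uneven exchange is my guess for the wandering. HLA-A2 can release TAPBPR within an hour, but H-2Dd loads slowly, and your other mouse alleles might too. Washing won't remove bound TAPBPR, so standardize on a tenfold peptide excess overnight at 4°C, block with biotin, then wash four or five times, typically at 1,500 g, without drying the membranes.

Use single-use complex aliquots and one streptavidin-PE lot, and normalize by PE fluorescence. Titrate just one control per allele per round against a reference batch, and shrink the preps to stay on budget.

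Pilot 16 against your spin filters first, checking by SDS-PAGE that the TAPBPR band is gone and loading longer if it isn't. If plate recovery disappoints, try microdialysis plates with a similar cutoff.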